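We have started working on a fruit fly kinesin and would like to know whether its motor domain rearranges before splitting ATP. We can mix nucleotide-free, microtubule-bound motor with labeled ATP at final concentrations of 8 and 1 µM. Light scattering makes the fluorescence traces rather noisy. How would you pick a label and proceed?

Most people would reach for the brightest dye. Yet any dye loses its enhancement when the cleaved nucleotide leaves, which can wipe out a rearrangement's small gain.

Instead, measure each labeled ADP's affinity for microtubule-bound motor, and seek a Kd far under 8 µM. Microtubules weaken kinesin's hold on ADP, so none may qualify. In that case, model release and regard an absent phase as inconclusive.

If a slow phase appears at the cleavage rate, it could reflect chemistry or a preceding bottleneck. Seeing it again with the corresponding ATPγS derivative, before appreciable hydrolysis, favors an earlier rearrangement.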